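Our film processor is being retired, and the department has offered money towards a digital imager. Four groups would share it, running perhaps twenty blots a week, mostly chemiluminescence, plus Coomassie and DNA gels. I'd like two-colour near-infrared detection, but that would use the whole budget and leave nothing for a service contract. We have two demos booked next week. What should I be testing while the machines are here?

Test chemiluminescence sensitivity above all, since that is most of your work. Run replicate blots of a twofold dilution series of your weakest real target, and compare each machine with film while you still have the processor, using fresh substrate and matching the timing. Note the faintest band detected, the exposure needed and the range over which signal stays proportional to load. Include a faint band beside a very strong one.

For near-infrared, get secondaries and low-fluorescence PVDF now, and try a two-colour experiment you really need, checking background and bleed-through. Image Coomassie gels and your usual DNA stain too, including your largest gel, and try cutting out a band.

Have someone from each group acquire and export an image unaided. Check saturation warnings, marker overlays, 16-bit TIFF export and whether everyone can install the software free. Ask which trays and light sources the quote includes, and get repair costs, response times and upgrade prices in writing.

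With four groups depending on it and no film to fall back on, I'd buy good chemiluminescence with service cover, ideally on a model that can take near-infrared later. Buy near-infrared now if several people need routine multiplexing and the groups will commit to paying for repairs. Ask about ex-demo units and extended warranties, which might get you both.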